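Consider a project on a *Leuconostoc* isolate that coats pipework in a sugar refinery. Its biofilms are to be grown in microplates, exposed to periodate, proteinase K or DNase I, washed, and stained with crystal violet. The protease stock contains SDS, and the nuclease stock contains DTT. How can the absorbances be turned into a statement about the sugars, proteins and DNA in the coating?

Begin with what produces the number. Washing leaves some material behind, and that material binds dye. Roughly,

blank-corrected absorbance ∝ material retained × dye bound per unit of material.

Dividing a treated well by its control therefore gives the change in retention multiplied by the change in binding. Reading that ratio as the fraction of biofilm left assumes that binding stayed constant. Crediting it to an enzyme also assumes that nothing else differed between the wells.

The ratio need not even fall below one. In two-day-old *Tetragenococcus halophilus* biofilms grown in 6% salt, a day with periodate, or with proteinase K from an SDS-containing stock, increases staining. DNase I from a DTT-containing stock decreases it. That pattern is not established for your *Leuconostoc*, so let its own controls give the direction.

Why would a degrading treatment add colour? Possibly the cut polymers form a looser, still attached layer that takes up more dye. Alternatively, SDS might bind dye and periodate might fix cells against washing. These are only candidate explanations, and the procedure is the same whichever holds.

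1. Prepare each reagent's complete buffer without the active ingredient, keeping SDS in the protease control and DTT in the nuclease control.
2. Add equal volumes of reagent and buffer to parallel wells on one plate.
3. Incubate, wash and stain them alike, then subtract the blank.
4. Compare each treatment with its own control. If proteinase K reads higher than its enzyme-free buffer, the enzyme itself raises staining.
5. Where protease or periodate reads lower, conclude as usual that its target contributes. Describe a fall with DNase I as reduced staining.
6. Where a treatment reads higher, infer neither additional biofilm nor absence of its target.

Build your account of the coating on the decreases against matched buffers.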